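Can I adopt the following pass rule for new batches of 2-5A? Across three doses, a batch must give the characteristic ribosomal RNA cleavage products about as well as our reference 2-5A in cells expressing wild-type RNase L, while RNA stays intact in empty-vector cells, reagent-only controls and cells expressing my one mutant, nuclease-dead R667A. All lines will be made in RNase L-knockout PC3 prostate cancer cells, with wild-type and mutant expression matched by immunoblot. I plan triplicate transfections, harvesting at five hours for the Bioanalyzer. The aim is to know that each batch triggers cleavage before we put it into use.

The knockout background does much of the work here. With no endogenous RNase L, cleavage that appears only after restoring the wild-type enzyme has a clear origin. A contaminating ribonuclease or a generally toxic batch should also damage RNA in the empty-vector cells, and transfection stress is covered by reagent alone. R667A at matched expression shows that catalytic activity is required, while degradation during extraction would be unlikely to produce the characteristic products only in wild-type samples across triplicates.

The most plausible way for a batch to satisfy all of that and still mislead is by activating the pathway upstream. If it was made enzymatically using poly(I:C), residual double-stranded RNA could stimulate cellular OAS to make 2-5A, giving the same pattern. A second mutant defective in 2-5A binding would not help, since both routes end with 2-5A binding RNase L. That possibility would matter if you were using this assay to establish chemical identity, purity or direct activation. Your stated question is whether the batch triggers cleavage, however, and you are measuring that directly. An inactive batch would also need enough contaminant to track the reference across all three doses, and nothing you describe suggests such carryover.

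Saturation could conceal a modest potency difference, particularly with abundant RNase L. But three doses give a weak batch an opportunity to fall behind, and you are not assigning a precise potency. A poor transfection day would show up as failure of the reference, so it would not lead you to discard good material. Five hours is a reasonable interval because transfected 2-5A activates enzyme already present, and an early harvest limits secondary RNA breakdown from cell death. The Bioanalyzer resolves the discrete products well enough for this comparison.

Yes, adopt the rule as written. A passing batch will have shown that it triggers RNase L-dependent ribosomal RNA cleavage about as well as your reference under these conditions, which is what you need to know before using it.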